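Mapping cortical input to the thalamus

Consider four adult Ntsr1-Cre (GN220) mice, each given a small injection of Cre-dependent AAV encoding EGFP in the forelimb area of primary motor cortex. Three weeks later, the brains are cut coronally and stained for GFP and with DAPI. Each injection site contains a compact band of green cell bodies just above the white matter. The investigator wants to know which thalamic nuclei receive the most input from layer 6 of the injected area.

Treat these cells as layer 6 corticothalamic neurons and proceed to the thalamus.

That reading would need testing in medial prefrontal cortex, where results differ between labs. There, Ntsr1-Cre can label either mainly layer 6 or a small layer 5a population that innervates the nucleus accumbens, so investigators must check layers and targets in their own mice. These injections, however, are in primary motor cortex, where the line has its conventional pattern. The deep band of cell bodies agrees with it.

Outline the thalamic nuclei with an atlas, and acquire confocal stacks from each using the same settings. Use the immunostained signal, because native fluorescence misses thin axons. Trace the axons in each stack and calculate:

Axon density = total axon length / imaged volume.

Choose one consistently labeled nucleus as the reference, and divide the other densities by its density within each mouse. This reduces the influence of injection size. Summarize the ratios across the four animals, and report them as the relative density of layer 6 input to each nucleus.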